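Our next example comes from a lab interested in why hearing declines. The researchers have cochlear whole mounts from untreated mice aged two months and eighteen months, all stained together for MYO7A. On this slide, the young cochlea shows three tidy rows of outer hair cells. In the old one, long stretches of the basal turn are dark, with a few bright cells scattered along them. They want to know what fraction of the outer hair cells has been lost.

Can we take those dark stretches at face value? Think about when we could not. In neonatal explants held for a day in very concentrated cisplatin, MYO7A can almost vanish from cells that are still there, probably because protein production stalls, and it returns once the drug is removed. In that setting you judge survival from actin structures and nuclei. But these animals simply grew old. Nobody gave them cisplatin or anything else that blocks translation, so the conventional count is the right one.

Pick the same cochlear locations in every mouse, hide the ages from whoever is scoring, and count the MYO7A-positive outer hair cells along a measured length. Convert that to cells per 100 μm, and get one value per animal for each location. Now divide the old group's mean by the young group's mean and subtract the answer from one. That is your fraction lost. Give it separately for base, middle and apex, because age does not affect them equally, and report the dark stretches as missing hair cells.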